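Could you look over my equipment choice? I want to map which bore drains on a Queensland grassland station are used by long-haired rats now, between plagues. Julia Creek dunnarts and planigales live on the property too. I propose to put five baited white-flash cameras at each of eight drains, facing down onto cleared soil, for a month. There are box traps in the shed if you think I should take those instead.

A survey's sensitivity depends on how often its particular target is detected by the device in use. Trouble starts when pictures of other animals are taken as assurance about a species the cameras seldom confirm. The Julia Creek dunnart can be such a species with your setup. Experience varies from lab to lab, and anyone surveying for it should check cameras against traps at an occupied site before trusting a blank.

Your target, though, is the long-haired rat. In this grassland outside plagues, baited overhead cameras detect it more often per night than box traps do. Your choice therefore rests on performance for the very animal you want, and missing some dunnarts will cost your map nothing.

Lay out the five stations the same way at every drain, keep them on one baiting schedule, and log the nights each camera actually works. Count rat visits as separate when ten minutes pass between them, and report detections, effort and the chance of detection as you normally would. Leave the traps in the shed and go ahead with the cameras.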